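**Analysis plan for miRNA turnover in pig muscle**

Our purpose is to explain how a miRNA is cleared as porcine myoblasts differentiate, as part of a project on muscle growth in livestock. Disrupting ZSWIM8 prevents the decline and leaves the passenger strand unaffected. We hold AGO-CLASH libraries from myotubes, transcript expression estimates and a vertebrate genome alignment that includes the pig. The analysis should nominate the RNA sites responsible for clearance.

**Rationale.** Neither chimera number nor transcript level will determine priority. Both can favor ordinary targets, whereas triggers generally act by pairing extensively with the miRNA's 3′ end. Sparsely supported sites will therefore remain eligible.

**Selection.** Duplexes will be predicted from peaks lengthened by roughly 10 nucleotides upstream. A site must lie in a UTR or noncoding RNA, match the seed perfectly, and have no more than seven mismatches in a row thereafter. It must also pair with at least six adjacent bases among the miRNA's last 13. Vertebrate phyloP must exceed zero for the seed match and for the 3′-pairing segment.

**Ranking.** RNAhybrid will score each survivor against just the miRNA's 3′ region. The three lowest free energies will advance to CRISPR interference, followed by site deletion with and without ZSWIM8.

**Limits.** Findings differ among groups, and the approach may not transfer to pig muscle. We will inspect where orthologs of known triggers rank, a useful but partly circular control. Pig-specific triggers will be missed, and we expect only a minority of nominees to validate.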